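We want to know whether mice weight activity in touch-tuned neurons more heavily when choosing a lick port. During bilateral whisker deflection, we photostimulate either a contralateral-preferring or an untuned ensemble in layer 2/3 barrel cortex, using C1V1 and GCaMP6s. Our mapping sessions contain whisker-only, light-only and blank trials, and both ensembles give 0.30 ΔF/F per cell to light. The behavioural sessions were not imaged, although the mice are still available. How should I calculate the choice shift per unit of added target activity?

Your denominator needs to be the activity that light adds during touch, and this probably differs between your ensembles. Whisker input recruits inhibition whose net effect falls on untuned and oppositely tuned cells. Well-driven cells should gain the entire 0.30, while the others gain nearer 0.20. Dividing both by 0.30, or by any common reduced value, could make tuned activity look about one and a half times as influential even if the mouse weighted all activity equally.

1. Classify every target, ideally on held-out mapping trials. Obtain preference from the area under the ROC curve (AUC) between sides. Score responsiveness as 2 × AUC − 1 for deflection versus blank.
2. Count the classes in each ensemble. Cells responding strongly to both light and touch are rare, so your tuned ensemble may contain many untuned members.
3. Find each class's mean light response, P, and whisker response, S.
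4. Predict the combined response, C, as P + S for well-driven contralateral cells and P + S − D for the others, initially setting D to 0.1 ΔF/F.
5. Sum the added activity, C − S, over targets. Eight driven and twelve untuned cells would give 8 × 0.30 + 12 × 0.20 = 4.8, compared with 4.0 for twenty untuned cells.
6. Image some further sessions at your behavioural settings, interleaving light, whisker, combined and blank trials. Calculate D = P + S − C per class and session, and check that it nears zero as responsiveness rises. Evidence for the default is thin, and D may depend on P.
7. Divide each choice shift by its updated total, carrying the uncertainty in D through. Until you have your own estimate, allow a standard deviation of about 0.1 across target groups.

Report the result per unit of target fluorescence. Spikes need not add linearly, and photostimulation can also reduce neighbours' touch responses by roughly a fifth, which may itself influence choice.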